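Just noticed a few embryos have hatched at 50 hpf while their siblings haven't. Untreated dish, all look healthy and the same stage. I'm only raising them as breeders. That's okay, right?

Yes, that's completely normal. Zebrafish usually hatch between about 48 and 72 hpf at 28.5 °C, and siblings at the same stage often emerge many hours apart. Early and late hatchers are equally fine to raise as breeders.

Just remove the empty chorions at your next medium change and carry on as usual. The rest should be out within about a day.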